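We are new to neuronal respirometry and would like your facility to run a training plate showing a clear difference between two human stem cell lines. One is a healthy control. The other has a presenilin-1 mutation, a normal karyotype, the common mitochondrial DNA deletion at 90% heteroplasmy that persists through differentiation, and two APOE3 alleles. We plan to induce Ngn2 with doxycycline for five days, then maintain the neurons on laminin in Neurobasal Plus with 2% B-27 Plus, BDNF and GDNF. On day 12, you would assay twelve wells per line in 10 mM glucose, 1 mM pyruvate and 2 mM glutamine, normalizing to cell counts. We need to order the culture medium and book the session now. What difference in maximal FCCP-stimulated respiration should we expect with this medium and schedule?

My starting expectation is lower respiration in the mutant. The common deletion removes genes for subunits of complexes I, IV and V, plus five tRNAs, and 90% is well above the roughly 60% threshold at which function usually suffers.

Could the defect disappear in culture? Selection against deleted genomes would do that, but you say the load persists through differentiation. Respiration-deficient cells can need uridine and pyruvate, but that mainly limits dividing cells, and Neurobasal supplies pyruvate.

Could the medium or schedule hide it? Day 12 neurons are immature, and high-glucose maintenance lets them lean on glycolysis, which might narrow the basal difference. FCCP, however, pushes the respiratory chain toward its capacity, and your assay supplies adequate fuel. Neither antioxidants nor growth factors can replace missing tRNAs, so I expect the gap to survive.

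I also wonder whether the plate could treat the lines unequally. An FCCP dose that suits the control might overshoot in the mutant, and fragile mutant neurons might die yet still be counted. Either could exaggerate the deficit while the control wells look perfect, and twelve replicates would not remove that bias.

Finally, the lines differ in presenilin-1, mitochondrial genotype and presumably nuclear background. I doubt the nuclear differences could offset so heavy a deletion load, but the result cannot be attributed to presenilin-1. For training, that does not matter.

I would order the medium and book day 12 as planned. Expect clearly lower maximal respiration per cell in the mutant, probably half the control value or less. I am confident of the direction, while the size is only a judgment. My two precautions are to titrate FCCP on spare wells of both lines and to normalize to viable cells.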